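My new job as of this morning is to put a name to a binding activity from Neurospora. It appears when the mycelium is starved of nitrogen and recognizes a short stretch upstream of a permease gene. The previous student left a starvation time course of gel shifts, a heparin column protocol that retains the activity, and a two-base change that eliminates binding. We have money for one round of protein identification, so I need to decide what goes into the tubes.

My instinct is to run wild-type and mutant DNA beads side by side. But what would I get? Both would collect a crowd of proteins that like any DNA. The mutant beads would probably catch a little of my factor too, so appearing in the control would not rule anything out.

I need to thin that crowd on both sides and remove the factor from the control beforehand. Two successive bindings accomplish this. Tube A will go from mutant to wild-type, and tube B from wild-type to mutant. What I carry forward is always the liquid.

I'll harvest at the peak of the time course and run the heparin column, so that nonspecific binders don't block capture. Then I'll restore gel-shift salt and titrate poly(dI-dC), starting near 15 µg/mL. I need four lots of beads with matched DNA loading, two per sequence.

Equal halves go onto their first beads for roughly an hour in the cold room. I'll then shift both supernatants, expecting A to be active and B nearly blank. Lingering activity in B calls for more beads or another first pass on both sides.

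Next, A's supernatant incubates with fresh wild-type beads and B's with fresh mutant beads. They get identical washes and rising salt steps, possibly to 1 M KCl. Only A should yield an active fraction, which I'll send with the same step from B.

The precedent is slim, so a small rehearsal comes first. Heavy loss on mutant beads, or activity that dies over two incubations, would rule this plan out.

Even success will leave a long list. I'll order the proteins favoring A by spectral counts and distinct peptides, keeping those without known DNA-binding domains. Finally, I'll translate the best in vitro, individually and together, seek the native band and competition behavior, and try supershifting the fungal complex with antibodies.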